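A microscopist who sees one bright RNA spot in a nucleus naturally assumes that it marks the active gene. Yet in fetal muscle, the transcript H19 often forms a spot far from both gene copies, possibly because it migrates after being made. A marker that can leave its source may give that source a false address.

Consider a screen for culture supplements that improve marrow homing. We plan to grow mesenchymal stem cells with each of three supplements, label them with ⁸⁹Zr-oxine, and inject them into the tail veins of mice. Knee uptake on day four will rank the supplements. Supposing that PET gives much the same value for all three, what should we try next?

Here too, position is inferred from a detachable marker, and signal will be credited to the source wherever the marker settles. The cells correspond to the gene, and zirconium to the RNA. Dying cells release the metal, which happens to deposit in bone. Every knee will therefore overstate homing, and this background could hide a useful supplement.

The microscopist can stain the gene itself, but in the mouse we can dispose of the stray marker. A killed-cell control would only reveal it. Repeat the screen with deferoxamine, which gets released zirconium excreted, apparently without stripping live cells. Give 50 mg/kg intramuscularly 30 minutes before the cells, then three times daily through the last scan, because metal already in bone is hard to retrieve. Keep an unchelated group to estimate the removable background. Rank the supplements from the chelated mice, counting marrow separately from bone at necropsy.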